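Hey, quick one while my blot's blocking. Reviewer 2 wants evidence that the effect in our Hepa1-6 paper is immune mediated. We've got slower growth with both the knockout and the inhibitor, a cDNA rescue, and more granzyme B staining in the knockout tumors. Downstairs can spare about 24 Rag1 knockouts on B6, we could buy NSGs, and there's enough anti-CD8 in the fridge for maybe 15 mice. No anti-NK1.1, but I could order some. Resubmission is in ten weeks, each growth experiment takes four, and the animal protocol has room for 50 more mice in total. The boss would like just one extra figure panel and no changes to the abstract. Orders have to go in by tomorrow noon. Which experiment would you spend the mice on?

I'd test both the knockout and the inhibitor in Rag1 knockouts and wild-type B6 side by side. Use three groups of eight per host: control cells with vehicle, knockout cells with vehicle and control cells with inhibitor. That's 48 mice and one panel testing dependence on adaptive immunity.

Your rescue covers the knockout's specificity, but a drug also reaches leukocytes and can slow growth by another route, even while reducing infiltration. That varies by compound and model, so check yours.

Confirm the Rag1 ages, sexes and substrain today, then order 24 matched B6 before noon. With a week to acclimate, you should finish around week six. Meanwhile, stain any stored tumors for CD45 to see whether drug and knockout shift infiltration the same way.

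Use your established inoculum, inject everyone on the same day and measure blind. Test the interaction between host and each intervention on log volumes, since everything may grow faster in Rag1 mice. Hepa1-6 can regress spontaneously in B6, so fix the analysis window beforehand. Read knockout and drug separately:

- If the gap closes, the effect requires adaptive immunity, which answers the reviewer. If only the knockout's closes, limit the immune claim to the knockout.
- If it narrows, you can claim a partial contribution.
- If it persists, NK cells, other innate cells or a tumor-intrinsic effect remain possible, and the abstract may need softening.

CD8 depletion is better if your abstract specifically names CD8 T cells, but you'd need more antibody plus isotype control. NSGs are better if it claims only immune involvement and you strongly suspect NK cells, which also make granzyme B, though the NOD background muddies the comparison. I wouldn't order anti-NK1.1, since two spare mice won't support a follow-up.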